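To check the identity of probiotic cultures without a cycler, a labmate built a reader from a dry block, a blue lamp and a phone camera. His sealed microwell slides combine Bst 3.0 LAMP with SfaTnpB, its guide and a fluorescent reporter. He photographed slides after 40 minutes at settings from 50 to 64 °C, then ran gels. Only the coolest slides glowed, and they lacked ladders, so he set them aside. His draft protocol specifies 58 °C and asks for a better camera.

The telling detail is that the glow sits at the cold edge of the series, where the gel is blank. Provided template-free wells stay dark, this is what real detection can look like. Repeated reporter cutting reveals quantities of amplicon that gel staining misses. A better camera will not help at 58 °C if nothing is being cleaved, and the optimum may well lie below everything he tried.

He should step the block from 54 down to 42 °C, two degrees at a time, loading about 1,000 copies beside no-template wells. With exposure locked, the brightness difference becomes his score.

The LAMP ingredients may also be restraining the nuclease. Equal portions of heat-inactivated amplicon, tested with and without primers and polymerase, will show this. If they are, he can begin with one-third-strength primers and the other LAMP reagents at about 70%.

He should then challenge the cooler settings with serial dilutions and adopt whichever reproducibly detects the fewest copies with dark controls. That will probably be 46–48 °C, though the figure is unproven on slides. Finally, real cultures and neighbouring species need a qPCR cross-check for mispriming.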